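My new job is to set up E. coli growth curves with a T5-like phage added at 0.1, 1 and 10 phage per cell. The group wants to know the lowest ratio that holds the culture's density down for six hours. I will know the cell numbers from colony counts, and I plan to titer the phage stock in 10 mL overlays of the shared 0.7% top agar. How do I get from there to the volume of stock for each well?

The volume is the desired ratio times the number of cells, divided by the titer. Any shortfall in the titer therefore becomes an overdose in every well.

That makes the shared top agar my main problem. A T5-like phage titers two- to fourfold lower in it than in 0.3% agar. A well labeled 1 would really receive about 2 to 4 plaque-forming units per cell, as counted in the softer gel, and the phage would look more potent than it is. Replicate plates would all share the error. Soft agarose would still cost me about a third of the count.

I will make LB with 3 g of agar per liter, mix 100 μL of phage dilution and 200 μL of host into 10 mL at 47 °C, and pour it over a 1.5% base. After 30 minutes at 20 °C and a night at 37 °C, I can count. I will calculate all doses from that 0.3% agar titer and record the recipe beside the ratios.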